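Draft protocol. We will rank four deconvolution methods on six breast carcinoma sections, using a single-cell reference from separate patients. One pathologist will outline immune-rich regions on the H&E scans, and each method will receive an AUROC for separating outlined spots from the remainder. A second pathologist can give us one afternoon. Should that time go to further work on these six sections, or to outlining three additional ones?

Comments. Leakage between reference and test data is the usual objection, but the patients are separate.

More troubling is that one class is defined as whatever is left over. A remainder contains both what was examined and rejected and what was never noticed, so a test that is more observant than its answer key loses marks.

Your remainder is all the tissue outside the outlines, and a pathologist can leave an entire dense infiltrate there. Calling the target "immune-rich regions" doesn't prevent this. A method that detects such an infiltrate will have its AUROC pulled down, and you could discard it in favour of one that shares the annotator's oversight. Three more sections labelled in the same way would carry the same risk. Spend the afternoon auditing the six, as follows.

1. Treat unmarked spots as unverified, even on sections with no outlines.
2. For each method, select unmarked spots above the slide's upper quartile plus 1.5 interquartile ranges, and pool them.
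3. Add an equal number of random other spots, plus some outlined positives.
4. Have the second pathologist grade shuffled, spot-sized crops from 1 to 3, without seeing groups or predictions. Agree beforehand which grade counts as positive.
5. Compare candidates with random spots by a one-sided rank-sum test. Higher grades that resemble the outlined positives indicate omissions.
6. Score with the original labels, with reviewed spots corrected, and with disputed spots excluded. Report the comparison as unresolved if the order changes.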